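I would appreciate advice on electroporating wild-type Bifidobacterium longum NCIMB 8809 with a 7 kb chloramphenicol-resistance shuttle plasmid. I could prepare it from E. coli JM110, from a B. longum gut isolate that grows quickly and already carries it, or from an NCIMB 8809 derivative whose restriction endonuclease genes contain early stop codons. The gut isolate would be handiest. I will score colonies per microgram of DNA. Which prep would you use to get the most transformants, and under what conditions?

Use the NCIMB 8809 derivative. Its intact methyltransferase and specificity genes mark the plasmid as the wild type's own, protecting it from restriction. Expect about 100- to 1,000-fold more transformants than with unmethylated DNA, or better. Do not assume the gut isolate gives even part of that benefit. In B. longum DSM 20219, plasmid from a fellow B. longum strain performs worse than unmethylated plasmid.

Grow your recipient anaerobically at 37°C in MRS with cysteine, 0.2 M sucrose and 0.2 M NaCl to an OD600 of 0.3–0.4. Chill the cells, wash them twice in cold 10% glycerol and concentrate them 75-fold. Mix 100 µL with 250 ng of the derivative's plasmid and leave it on ice for 15 minutes. Pulse for 5 ms in a 1 mm cuvette. Tune the voltage, because the nominal 1.5 kV/cm is unusually low and may mean 1.5 kV.

Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, then plate several dilutions on 10 µg/mL chloramphenicol beside a no-DNA control.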